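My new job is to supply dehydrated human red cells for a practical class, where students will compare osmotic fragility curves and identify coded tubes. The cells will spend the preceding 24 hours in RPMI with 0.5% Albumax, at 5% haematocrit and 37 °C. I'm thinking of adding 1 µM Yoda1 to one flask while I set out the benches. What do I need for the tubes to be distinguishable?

I need a longer head start. Calcium and shape respond in minutes, but detectable water loss in this medium takes around 6 hours, so the students would get overlapping curves. I'll rehearse with 6- and 24-hour treatments, each against matched DMSO. Fresh, washed cells in saline with 2 mM calcium dehydrate within 30 minutes at this dose, making them my positive control. I'll also check fragility at class time, since that is when hydration matters. I'll dose 6 or 24 hours ahead, choosing whichever separates better in rehearsal.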